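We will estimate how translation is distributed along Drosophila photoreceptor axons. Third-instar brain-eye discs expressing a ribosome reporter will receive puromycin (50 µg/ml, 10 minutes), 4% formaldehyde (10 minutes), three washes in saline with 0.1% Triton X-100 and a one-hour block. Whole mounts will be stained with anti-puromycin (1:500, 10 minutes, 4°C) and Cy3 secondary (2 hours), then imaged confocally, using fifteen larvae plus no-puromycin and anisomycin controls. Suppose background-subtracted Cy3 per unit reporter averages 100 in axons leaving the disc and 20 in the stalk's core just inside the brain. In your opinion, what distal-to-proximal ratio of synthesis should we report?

I need both regions to be equally accessible for this comparison to work, so I'll follow the reagents inward. Puromycin must cross the glial sheath, which could reduce deep labelling, although it is small and the dose is generous. Its released peptides also diffuse during the ten minutes, which would tend to flatten a real gradient. Formaldehyde preserves those peptides but crosslinks the tissue into a tighter mesh. Brief washes in 0.1% Triton open packed axons and glial wrappings only modestly, and blocking does little to help entry.

Then I reach the primary antibody, which gets just ten minutes at 4°C. Whole brains normally need overnight or longer. A 150 kDa IgG at 1:500 will be captured by the first abundant epitopes it meets, so I'd expect a stained shell, roughly micrometres deep. Exposed axons leaving the disc will stain far better than the buried core. Two hours of secondary cannot reveal primary that never arrived.

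Would normalisation rescue this? The reporter is already inside the axons, so dividing by it can partly correct optical losses but not antibody access. Both controls would be dark regardless of penetration. Poor access could easily produce the whole fivefold difference.

I wouldn't report a synthesis ratio. The cell bodies are in the disc, so the distal-to-proximal staining ratio is 20/100, or 0.2, and it most likely reflects antibody penetration. I'd repeat with 0.3% Triton and primary for one or two nights, or stain cryosections, and confirm that an antibody against the reporter tracks its fluorescence into the core.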